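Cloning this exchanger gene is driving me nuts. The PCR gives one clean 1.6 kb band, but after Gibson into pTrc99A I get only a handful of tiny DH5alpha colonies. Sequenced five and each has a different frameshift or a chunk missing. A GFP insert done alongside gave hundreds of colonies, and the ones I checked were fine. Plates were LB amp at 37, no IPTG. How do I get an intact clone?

Your exchanger is almost certainly toxic. The trc promoter leaks without IPTG, and tiny colonies with five different disabling mutations suggest that only cells with broken copies survive. The GFP result says your vector, Gibson mix and cells are fine.

Repeat the assembly and transform a strain with extra Lac repressor, such as NEB Stable or XL1-Blue. Recover in SOC at 30 °C, plate on LB with 100 µg/mL carbenicillin and 0.5 to 1% glucose, and incubate at 25 to 30 °C for two or three days. Glucose only helps modestly with trc, but costs nothing. Screen 16 to 24 colonies by PCR, favouring small, late ones, and send several full-length clones for whole-plasmid sequencing, since a promoter mutation can also let an intact gene survive. Keep liquid cultures cool too, and freeze stocks from the first growth.

I'd start a tighter vector at the same time, because pTrc99A may never hold this gene stably. pBAD33 is a good choice, with lower copy number and strong repression by 0.2% glucose. When you need expression, titrate arabinose from about 0.0002 to 0.2% in glucose-free medium.

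The less likely cause is damage already present in the insert, since a clean band won't reveal frameshifts. Sequence the PCR product directly and look at where your five mutations fall. If they cluster in the primers or junctions, order purified primers with fresh 25 to 30 base overlaps. If they are scattered and the product reads cleanly, toxicity remains the answer, assuming you used a proofreading polymerase. Deletions between repeats are another reason to choose NEB Stable.

If pBAD33 also fails, capture the gene without a promoter in a single-copy or terminator-flanked vector. That gives you a verified template from which to try a weaker ribosome binding site.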